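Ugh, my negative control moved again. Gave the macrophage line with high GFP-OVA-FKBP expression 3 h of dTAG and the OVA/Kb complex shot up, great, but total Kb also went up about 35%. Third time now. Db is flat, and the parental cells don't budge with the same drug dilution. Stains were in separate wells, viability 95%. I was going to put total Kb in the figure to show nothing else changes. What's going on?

Your Kb increase is most likely a real consequence of degradation. Class I export is often limited by the supply of good peptides, and you're suddenly releasing a lot of an excellent Kb binder from an abundant protein. More Kb gets loaded, leaves the ER and stays on the surface. Db doesn't bind that peptide well, so it stays flat. The unchanged Db and parental cells also argue against general activation or an off-target drug effect.

The cleanest test is the same construct with the epitope's Kb anchor residues mutated, or GFP-FKBP without OVA, at matched expression. It should degrade equally well without raising Kb. For a quicker check, gate your existing data into GFP bins only if enough GFP survives treatment to rank the cells; otherwise, sort low and high expressers first. The Kb rise should grow with starting expression. Pretreating for an hour with 1 µM MLN4924 should block both increases, although that only establishes dependence on degradation.

The other possibility worth checking is that your Kb antibody prefers certain peptide-bound forms, exaggerating the rise. Repeat with a second clone, such as Y-3 versus AF6-88.5. If they agree, you probably have more surface Kb. If Kb still rises with the epitope-free construct, check Kb mRNA and look for a response to degrading so much protein.

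For the figure, show total Kb as a result, and use Db and the treated parental cells as your specificity controls. Plot OVA/Kb without normalizing to total Kb, since that would divide away part of the effect. You can already say that degradation increases OVA/Kb and total Kb staining without changing Db, and attribute it to peptide supply once the mutant confirms it. Just don't infer that the extra 35% is all OVA/Kb, because signals from different antibodies aren't directly comparable.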